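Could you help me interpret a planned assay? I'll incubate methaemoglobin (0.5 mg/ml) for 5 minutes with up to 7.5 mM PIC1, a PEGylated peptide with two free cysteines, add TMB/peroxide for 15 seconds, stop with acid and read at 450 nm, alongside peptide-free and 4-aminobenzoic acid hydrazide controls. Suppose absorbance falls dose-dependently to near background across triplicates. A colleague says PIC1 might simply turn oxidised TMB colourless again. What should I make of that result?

The peptide wells differ from your controls in more than possible enzyme inhibition, because they also contain a great deal of reducing agent. At 7.5 mM, PIC1 supplies up to 15 mM thiol, and thiols readily reduce oxidised TMB to its colourless form. An absorbance of 1 to 2 represents only a few tens of micromolar product, roughly, so your top dose carries a several-hundredfold excess. Even if most of the cysteines were oxidised or obstructed by PEG, enough would remain to erase the signal. The short incubation offers little protection, since the TMB radical can be reduced as it forms.

The controls don't cancel this error. Peptide-free wells contain no added thiol, and the hydrazide shows only that a different compound can suppress colour. Bleaching would also be dose-dependent and reproducible, just as inhibition would.

The thiols could also consume peroxide, although their direct reaction with it is slow in acidic TMB reagent and should matter little in 15 seconds. Reduction of the dye is the much larger concern.

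Your colleague's explanation could therefore account for the whole curve. You could conclude that PIC1 suppresses the TMB signal, but not that it inhibits methaemoglobin, although both might occur. To test this, develop colour without peptide, remove the protein by rapid ultrafiltration, and add PIC1 across your dose range, comparing it with buffer before and after acidification. I expect the blue colour to fade. Run cysteine or glutathione at matched thiol concentrations alongside. Then preincubate methaemoglobin with PIC1, remove the free peptide by a separation checked with a thiol assay, and measure activity at matched haem concentration. Persistent loss of activity would support an effect on the protein, whereas recovery would leave either dye reduction or reversible inhibition.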